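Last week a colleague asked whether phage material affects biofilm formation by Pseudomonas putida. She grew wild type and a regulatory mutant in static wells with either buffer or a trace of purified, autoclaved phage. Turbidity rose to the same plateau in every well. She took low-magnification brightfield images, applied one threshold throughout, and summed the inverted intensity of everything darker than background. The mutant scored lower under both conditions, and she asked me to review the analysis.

Her analysis is appropriate. Counting every dark object becomes risky when cultures lyse extensively, because matrix-deficient cells can then gather into large aggregates that pass for biofilm and conceal a defect. That situation calls for a phage-treated matrix-null control to show what to exclude. Her phage was autoclaved, however, so it could not infect, and the normal growth agrees with that. There is no reason to add an upper size limit, which could discard real colonies. She should check the masks against a few images as usual and report her comparison.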